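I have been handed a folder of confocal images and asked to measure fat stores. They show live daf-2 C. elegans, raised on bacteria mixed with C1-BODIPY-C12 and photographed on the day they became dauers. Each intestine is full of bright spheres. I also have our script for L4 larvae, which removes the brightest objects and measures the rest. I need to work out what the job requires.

The script assumes that bright means gut granule, which suits late non-dauer larvae. But my animals are new daf-2 dauers, where the bright spheres are predominantly lipid droplets. I would be deleting the stores I was asked to measure.

I'll keep those objects and request daf-2; glo-4 animals, which lack gut granules, imaged at the same dauer age with identical dye and settings. If the spheres persist, granules contribute little. If they vanish, they were probably granules, and I'll measure droplets by fixed staining. Any other stage will need its own check.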